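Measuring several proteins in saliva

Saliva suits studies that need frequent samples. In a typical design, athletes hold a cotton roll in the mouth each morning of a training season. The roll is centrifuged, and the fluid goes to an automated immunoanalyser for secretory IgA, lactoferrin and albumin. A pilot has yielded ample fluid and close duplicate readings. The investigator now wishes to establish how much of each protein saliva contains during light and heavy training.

The analyser measures only what leaves the roll. A material may release one protein almost completely and hold back much of another, so neither ample fluid nor close duplicates demonstrate good recovery. Using cotton throughout may preserve the ranking of samples if the loss is proportional, but affected concentrations will still be too low, and some may become undetectable.

The collector must therefore be chosen protein by protein. Obtain saliva by passive drool from about twenty people. Divide each sample equally among centrifugal filters containing comparable amounts of cotton or alternative swab materials, and one filter containing no absorbent. Spin them together and measure every target in the same run. For each donor, material and protein, calculate:

Recovery (%) = 100 × concentration with absorbent / concentration without absorbent.

Select the material whose recovery is high and steady from dilute to concentrated samples. A nonsignificant difference from the control does not prove full recovery. If no material suits every target, collect separate swabs and keep their fluids apart. Repeat the comparison for any new protein or brand.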